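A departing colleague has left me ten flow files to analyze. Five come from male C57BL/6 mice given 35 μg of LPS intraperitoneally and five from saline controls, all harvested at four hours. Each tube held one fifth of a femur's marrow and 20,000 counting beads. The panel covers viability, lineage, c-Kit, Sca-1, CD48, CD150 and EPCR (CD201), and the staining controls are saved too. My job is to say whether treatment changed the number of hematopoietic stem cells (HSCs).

The choice that matters most is how I define an HSC. EPCR is appealing because inflammation can raise Sca-1 on progenitors. But EPCR itself falls steeply by four hours after LPS, when the conventional count should still be steady. Requiring it would scale my treated-to-control ratio by the positive fraction in treated HSCs over that in controls, so I would be calling dimmer cells missing cells. That applies whether it replaces Sca-1 or is added for purity.

I will handle every file the same way.

1. I will keep live singlets and exclude lineage-positive events.
2. I will take the c-Kit⁺ Sca-1⁺ population and then its CD48⁻ CD150⁺ portion, which is my final HSC gate.
3. I will convert to HSCs per femur using (HSC events ÷ bead events) × 20,000 ÷ 0.2.
4. I will draw the EPCR cutoff from the fluorescence-minus-one control, then tabulate percentage positive, intensity, and positive and negative counts as separate outcomes.
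5. I will set those subsets beside the total. If the negative subset grows as the positive one shrinks and their sum holds, that points to altered phenotype.
6. I will overlay Sca-1 and c-Kit between groups. If they shift and the total changes, I will count with and without Sca-1 to look for intruding progenitors.

I should not write off EPCR-negative cells. Those from unchallenged mice engraft less well and lean myeloid, yet they can yield several lineages and rebuild both subsets.

The case for a stable conventional gate rests on little evidence and covers only this dose, strain and time. Later harvests or other stimuli, particularly interferon inducers, would need a pilot time course of both markers. I will suggest a 24-hour group to see whether EPCR returns, and label my counts phenotypic, since only transplantation can measure functional HSCs.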